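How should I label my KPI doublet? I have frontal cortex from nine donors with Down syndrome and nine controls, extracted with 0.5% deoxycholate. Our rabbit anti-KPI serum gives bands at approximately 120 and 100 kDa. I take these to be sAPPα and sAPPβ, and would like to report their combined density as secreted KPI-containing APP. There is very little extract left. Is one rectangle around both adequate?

No, because the lower band may be neither fragment. Cortical extracts can show a KPI-positive species at that position which fails to react with antibodies to either cleaved end. Immature APP and APLP2 are candidates. Your rectangle would add its whole intensity to each donor's value.

Since you are short of extract, reprobe the existing membranes with mouse cleavage-specific anti-sAPPα in another fluorescence channel. Save a little sample for a separate anti-sAPPβ lane if that antibody is rabbit too. The supporting evidence is narrow, so these checks matter for your serum.

Measure just the KPI band that lines up with the top sAPPα band. Ignore any closeness to the bottom sAPPα band, which is APP695-derived and has no KPI. Keep the rectangle identical across lanes, end it at the dip between bands, and list the 100 kDa signal separately.

Label the normalised result "APP-KPI immunoreactivity". Deoxycholate extracts full-length APP, which can share the upper band, so a secretion claim needs support from the upper cleavage-specific signals.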